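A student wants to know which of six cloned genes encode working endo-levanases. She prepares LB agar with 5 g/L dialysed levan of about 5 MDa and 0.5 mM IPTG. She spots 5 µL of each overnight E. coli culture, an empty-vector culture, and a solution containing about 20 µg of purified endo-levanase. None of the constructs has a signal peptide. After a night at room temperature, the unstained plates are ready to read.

**Question 1. Which appearances should she treat as promising, and why?**

She should record turbid and clear zones separately and regard both as candidates. Although cutting a polymer might be expected to reduce scattering, partial digestion can make levan agar cloudier. Even a highly active clone may have only a broad turbid halo, while concentrated enzyme can clear a centre and leave a cloudy border. The likely progression is from unchanged to turbid to clear, so scoring only clearing risks rejecting working genes.

**Question 2. How should she find out what happened to the levan?**

She should cut small plugs beneath the growth, within each zone, at its border and far away, including plugs from the empty-vector control. After melting them at 100°C, she applies 0.5 µL of each to a silica thin-layer plate alongside levan, fructose, sucrose, 1-kestose and nystose standards.

In a fume hood, she develops the plate twice in chloroform, methanol and water at 90:65:15 by volume. She then dips it in water-saturated butanol containing 3% urea and 1 M phosphoric acid, and heats it at 120°C for 10 minutes.

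Uncut levan stays at the origin. A ladder of oligosaccharides supports endo-cleavage if distant and control plugs lack it. Fructose alone suggests exo-cleavage, although extended endo-digestion also builds up fructose and disaccharide. A liquid time course can settle ambiguous cases.

**Question 3. What can she not conclude from the halos?**

She cannot rank the enzymes by clarity, and should measure initial reducing-sugar release for that purpose. Nor can she say why the agar clouds, since aggregation of intermediate fragments is an untested explanation. Finally, knowledge of this pattern rests on one enzyme and one levan. Other levans, secreting hosts or longer incubations need their own pilot plate checked by chromatography, and other polysaccharides may behave quite differently.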